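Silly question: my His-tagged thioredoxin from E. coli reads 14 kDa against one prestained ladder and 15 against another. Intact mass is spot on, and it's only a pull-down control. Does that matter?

No, it doesn't matter. The intact mass is far more accurate than a gel and tells you that you've made the right protein. Prestained ladders give only approximate sizes because the attached dyes alter migration, and their apparent weights vary with the manufacturer, gel and running buffer. A 1 kDa disagreement is entirely normal.

Go ahead with the pull-down. Stick to one ladder so your gels are comparable, and quote the intact mass if you need to report a size.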